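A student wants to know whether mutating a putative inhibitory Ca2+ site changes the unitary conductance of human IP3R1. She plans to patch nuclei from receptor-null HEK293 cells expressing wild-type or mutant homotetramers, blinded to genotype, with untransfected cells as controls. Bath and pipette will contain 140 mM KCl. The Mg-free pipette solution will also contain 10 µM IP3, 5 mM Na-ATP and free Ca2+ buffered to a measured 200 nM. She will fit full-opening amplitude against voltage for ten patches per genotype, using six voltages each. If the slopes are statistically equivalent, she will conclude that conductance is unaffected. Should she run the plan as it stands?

Equal slopes would be misleading if the recorded channels were not the intended receptors. Native IP3R subunits could mask a mutation by joining the tetramer, but the null background removes them. Nuclear membranes contain other channels that would look identical in both genotypes, but the untransfected controls should reveal these, and the large IP3R conductance in symmetrical KCl helps distinguish its openings.

A real difference could also be missed if the mutant scarcely opened, or opened too briefly for its amplitude to be resolved. Saturating IP3, millimolar ATP and 200 nM Ca2+ should support ample IP3R1 activity, and disrupting an inhibitory site is unlikely to abolish it. That Ca2+ concentration would be poorly suited to testing inhibition, but the question concerns current through an open pore. Fitting full openings separates this from changes in open probability or substate occupancy.

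The solutions appear unlikely to distort the comparison. Divalent ions reduce K+ current through the receptor, but the pipette contains no Mg2+ and very little free Ca2+. ATP binds Ca2+, which is accounted for by measuring the free concentration. The sodium added with ATP is permeant, but its contribution is modest and identical for both genotypes. A constant voltage offset would shift the intercept without changing the slope of a linear relation.

Finally, six voltages should define each slope well, and ten patches per genotype is reasonable for a quantity as reproducible as unitary conductance. Blinding limits bias in choosing events, and requiring statistical equivalence prevents noisy data from passing as evidence of no effect.

With good confidence, the plan is sound and she should go ahead. Equivalent slopes would support unchanged unitary K+ conductance under these recording conditions.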